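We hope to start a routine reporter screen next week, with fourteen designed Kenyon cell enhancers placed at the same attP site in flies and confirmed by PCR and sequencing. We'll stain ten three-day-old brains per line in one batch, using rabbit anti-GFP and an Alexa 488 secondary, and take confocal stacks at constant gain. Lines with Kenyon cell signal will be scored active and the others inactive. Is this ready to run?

It needs one addition. Your controls cover the DNA and the staining, but your rule for negatives depends on something unmeasured, namely that every line still has the cells being scored. Wherever a reporter is the sole evidence of a cell population, its absence has two readings: the cells aren't expressing it, or they aren't there in their usual form.

Your rule would put both kinds of line in the inactive column, potentially overcounting failed designs and burying a harmful phenotype. Lines of this sort can lose the Kenyon cell marker Dachshund, which suggests cell loss or changed identity without proving death or blaming the enhancer. Bright neighbours in the batch cannot vouch for a dark line's cells, even with the same site and a correct insert.

Add mouse anti-Dachshund and a far-red secondary to the stain. Locate the Kenyon cell bodies by anatomy, take stacks through the entire clusters, and use a positive line to define normal size and intensity. Then score both channels in each brain. GFP in marked Kenyon cells means active, and a normal marker pattern without GFP means no detectable activity at three days. No Dachshund anywhere calls for restaining. If it is present elsewhere but both signals are missing from the clusters, enter the line in a third column, inconclusive, with its brain counts.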